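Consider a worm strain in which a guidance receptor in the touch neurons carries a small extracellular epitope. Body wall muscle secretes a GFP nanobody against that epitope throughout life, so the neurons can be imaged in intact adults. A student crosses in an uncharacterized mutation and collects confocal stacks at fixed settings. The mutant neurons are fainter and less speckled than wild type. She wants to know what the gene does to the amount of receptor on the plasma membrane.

First establish where the wild-type light comes from. Nanobody is never washed away and enters with the receptor, so endosomes can outshine the membrane despite acidity and degradation. Compare summed punctate and diffuse fluorescence. Identify the puncta by overlap with RAB-7 (late endosomes) or AP-2 (surface clusters), and bleach a directly tagged receptor, expecting lateral recovery at the surface and little in vesicles. If vesicles dominate, fainter neurons with fewer puncta suggest reduced endocytosis, and surface receptor may even have risen. Evidence across receptors is thin, so check distribution with a direct endogenous tag.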